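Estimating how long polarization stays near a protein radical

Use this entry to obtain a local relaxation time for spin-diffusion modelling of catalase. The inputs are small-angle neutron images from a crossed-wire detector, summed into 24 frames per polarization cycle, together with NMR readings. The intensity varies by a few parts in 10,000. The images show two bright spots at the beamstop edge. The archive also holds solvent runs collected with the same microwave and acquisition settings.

The two bright spots are the warning. Any frame-locked detector modulation there can spread along the wires into low Q, survive mean subtraction and distort the fitted time.

1. Confirm that the solvent shares the sample's trigger, frames, geometry and beamstop, with comparable statistics. Otherwise it may carry a different artefact.

2. Put the runs on one scale without dividing frames by the spots, whose flicker can masquerade as transmission.

3. Remove each run's cycle mean to get Z(Q,k) for frame k. Evaluate C = (1/12)ΣZ cos(2πk/24) and S = (1/12)ΣZ sin(2πk/24).

4. Subtract solvent from catalase in both coefficients before fitting. The relaxation time depends on phase, so subtracting amplitudes alone will bias it.

5. Refit the uncorrected catalase data with the signal plus a smooth background in Q and time, including polarization-dependent incoherent scattering and the NMR constraint. This tests the assumption that the detector behaved identically.

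6. Carry both times into the diffusion model as a systematic uncertainty. They can differ appreciably even when the amplitudes agree.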